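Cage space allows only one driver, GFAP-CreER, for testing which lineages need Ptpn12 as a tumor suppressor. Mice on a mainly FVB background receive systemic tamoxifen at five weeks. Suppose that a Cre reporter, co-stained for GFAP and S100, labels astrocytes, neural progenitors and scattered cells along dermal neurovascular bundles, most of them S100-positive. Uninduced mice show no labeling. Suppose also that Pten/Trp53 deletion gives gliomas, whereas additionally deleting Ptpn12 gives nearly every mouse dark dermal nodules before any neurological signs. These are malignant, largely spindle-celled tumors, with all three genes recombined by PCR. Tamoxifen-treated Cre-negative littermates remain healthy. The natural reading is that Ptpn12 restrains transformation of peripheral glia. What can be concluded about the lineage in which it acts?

Your controls make tamoxifen alone and leaky recombination unlikely explanations, and the comparison with Pten/Trp53 deletion supports Ptpn12 suppressing these dermal tumors in that sensitized setting. Recombination in the nodules also favors an origin in cells that expressed Cre, although it doesn't identify them.

Peripheral glia are plausible, since most labeled dermal cells are S100-positive and nerve sheath tumors are often spindled. But some labeled cells are S100-negative, and neurovascular bundles contain endothelium and mural cells as well as nerves. A small, susceptible population could easily produce tumors in nearly every mouse. Spindle morphology doesn't settle it, because melanoma and angiosarcoma can share that appearance.

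That leaves the dark color to explain. Melanin would suggest melanoma or a pigmented Schwann cell tumor. However, FVB mice are albino because they lack functional tyrosinase, so neither tumor should make melanin. Your background is only mainly FVB, and pigmented coats would reopen that possibility, but if the affected mice are white, the likeliest source of the color is blood.

A nerve sheath tumor can bleed, but consistently dark, malignant spindle-cell nodules in the dermis, where your driver labels unidentified cells beside vessels, fit angiosarcoma better. The S100-negative minority could then include the cells of origin, and the PCR result would look exactly the same. The lack of earlier neurological signs doesn't exclude a role in astrocytes either, since the skin tumors may simply arrive first.

You can pursue this without more cages. Stain existing tumors for CD31 and ERG alongside SOX10, looking for endothelial markers in the atypical cells themselves and for blood-filled channels lined by them. Then co-stain your reporter skin for ERG to see whether the driver reaches endothelium before tumors form.

For now, conclude that Ptpn12 restrains tumor formation in a GFAP-CreER-targeted population when Pten and Trp53 are lost. The data don't establish a glial lineage, and my working diagnosis is a vascular tumor, probably of endothelial origin.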